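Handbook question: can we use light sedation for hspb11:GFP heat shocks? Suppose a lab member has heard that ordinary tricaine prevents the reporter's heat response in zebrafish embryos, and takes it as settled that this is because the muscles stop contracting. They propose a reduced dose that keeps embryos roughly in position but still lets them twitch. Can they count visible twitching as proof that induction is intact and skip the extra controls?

No. Routine tricaine (643 μM) during heating abolishes induction, but lost muscle activity is only the probable explanation. Twitching cannot establish that a lower dose spares the response.

1. Heat without anesthetic whenever possible, adding tricaine only for imaging. This gives clear induction whatever the mechanism.

2. If sedation seems essential, first prepare heated and unheated groups, each with and without the proposed dose of buffered tricaine. Use 20–30 embryos per group at 48 hours post-fertilization. Each condition then has its own baseline.

3. Heat at 37 °C for one hour, then wash all four groups so that handling is equal.

4. Image identically four to five hours later, when GFP has accumulated, and calculate heated minus unheated fluorescence within each condition.

5. Compare those rises, since they test the dose directly. A smaller or absent rise only under sedation means masking. No rise in either condition means that the stimulus or readout failed.

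6. Adopt the lower dose if induction is clear and equal. Otherwise, keep heating embryos unanesthetized.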